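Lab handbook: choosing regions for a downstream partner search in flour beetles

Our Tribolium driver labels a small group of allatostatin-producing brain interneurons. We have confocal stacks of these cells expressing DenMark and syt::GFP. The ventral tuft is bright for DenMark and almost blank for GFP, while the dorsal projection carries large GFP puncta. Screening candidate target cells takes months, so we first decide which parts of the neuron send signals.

Keep the ventral tuft in the search for now. In peptidergic cells, syt::GFP can mainly follow dense-core vesicles. Classical transmitter is stored in small clear vesicles, which often lie elsewhere. The dorsal puncta may therefore show only that the reporter finds peptide stores, and they cannot validate the blank tuft.

1. Trace single cells with a membrane marker, because one cell's axon overlapping another's dendrite can resemble a mixed branch.
2. Compare nsyb::GFP, syt::GFP, allatostatin staining and DenMark in every region, using separate animals for the two GFP reporters. This step matters most. If syt::GFP matches the peptide while nsyb::GFP extends beyond it, the original map may have missed synapses. Dscam17.1::GFP can replace DenMark, but GFP::shal2 can miss fine branches.
3. Score input, synaptic output and peptide release separately, since they need not coincide. DenMark with nsyb::GFP but no peptide suggests input and synaptic output. All markers together suggest peptide release as well. Peptide-rich swellings without DenMark suggest peptide output, often non-synaptic. DenMark alone suggests input only once both vesicle reporters have been tested. Until then, record output as unresolved.
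4. Discount faint, continuous label in primary neurites, because it probably represents transport.
5. Examine disputed regions by serial-section immunogold electron microscopy. Require clustered clear vesicles or a dense bar facing a postsynaptic thickening, because T-bars can be rare. Include the stretches between swellings, which also bear synapses. Low counts are inconclusive because peptide labeling misses peptide-poor profiles.
6. If the antibody fails on sections, express a peptide with a proven antibody and check that its native projections can be told apart. To capture exocytosis, incubate in 0.4% tannic acid for 30 minutes before fixation.

The reporters' preferences are inferred from staining in one Drosophila cell class, so rely on step 5 to check them in beetles. The tuft may still prove purely receptive.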